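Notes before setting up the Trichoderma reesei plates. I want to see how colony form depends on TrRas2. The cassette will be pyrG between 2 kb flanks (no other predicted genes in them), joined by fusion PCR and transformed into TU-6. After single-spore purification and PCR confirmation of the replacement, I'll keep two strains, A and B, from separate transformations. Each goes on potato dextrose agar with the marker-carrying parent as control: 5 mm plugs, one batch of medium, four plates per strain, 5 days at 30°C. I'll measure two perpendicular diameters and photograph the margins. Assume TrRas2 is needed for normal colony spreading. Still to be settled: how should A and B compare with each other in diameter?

From the fungus's side, the experiment begins with being cut out and set on fresh agar. Severed hyphae plug their septal pores within minutes, new tips emerge over the following hours, and growth settles into steady extension. Both A and B go through this without TrRas2, on the same rich medium at the same temperature. The deletion cannot wear off during transfer, and single-spore purification should have removed parental nuclei that might otherwise take over the margin. Both also carry pyrG at the same locus, so their pyrimidine supply should match.

One strain could nevertheless carry an extra cassette or an unrelated mutation, since PCR across the replacement does not exclude either. To separate the diameters, however, that change would have to alter extension appreciably in a colony already restricted by loss of TrRas2. Extra insertions do occur, but most would not affect spreading, and the same damaging event in two separate transformations is very unlikely. The flanks contain no other predicted genes, so a shared fusion PCR error has little opportunity to damage a neighbor.

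Recovery time could also differ if the plugs come from mycelium of different ages. With plugs taken from growing margins, a lag difference of a few hours is only a few percent of the 120-hour incubation. The parent may reach the rim before day five, which would understate its advantage, but would not affect the comparison between the two restricted mutants.

A and B should therefore have about the same diameter, within a few millimeters or ordinary plate-to-plate scatter, with similar margins, and both should be clearly smaller than the marker-carrying parent. That agreement would be good evidence that the spreading defect comes from losing TrRas2.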